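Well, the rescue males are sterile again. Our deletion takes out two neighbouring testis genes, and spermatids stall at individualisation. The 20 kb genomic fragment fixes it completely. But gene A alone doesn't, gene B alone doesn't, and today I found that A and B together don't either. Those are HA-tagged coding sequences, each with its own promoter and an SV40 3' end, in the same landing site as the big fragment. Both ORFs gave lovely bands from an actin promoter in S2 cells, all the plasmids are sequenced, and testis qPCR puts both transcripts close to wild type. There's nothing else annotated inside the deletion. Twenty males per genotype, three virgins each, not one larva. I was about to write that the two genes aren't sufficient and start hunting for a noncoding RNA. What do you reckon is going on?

I reckon at least one protein isn't being made in spermatids. The S2 bands show that the ORFs can be translated, and qPCR shows that the RNA is there, but neither shows protein in the testis. Many spermatid messages are made in spermatocytes and stored for days, with their UTRs controlling translation, and you've replaced both 3' ends and perhaps lost some 5' UTR too.

Run an anti-HA western and stain testes from the males you already have, with an untagged negative and a known HA positive, looking especially at elongated cysts. The arrest itself could prevent a late protein from appearing, so compare the same stages in males carrying both the HA constructs and the rescuing fragment. If either protein is missing or mistimed there too, rebuild with native UTRs, introns and downstream sequence. If both look right in the sterile males, suspect interference from the tag, then a missing testis isoform. Untagged genomic versions cover all three, so I'd start cloning those now, keeping the pair's original order and spacing.

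The decisive test is to put an early frameshift into A, B or both within the 20 kb fragment, at the same landing site. Loss of rescue tells you which proteins are needed, while rescue by the double mutant points to something else.

I'd hold off writing that the genes aren't sufficient, and say only that these constructs didn't rescue. If the double mutant rescues, or the untagged genomic pair fails despite making both proteins in spermatids, then search testis RNA-seq for a noncoding RNA or small ORF.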